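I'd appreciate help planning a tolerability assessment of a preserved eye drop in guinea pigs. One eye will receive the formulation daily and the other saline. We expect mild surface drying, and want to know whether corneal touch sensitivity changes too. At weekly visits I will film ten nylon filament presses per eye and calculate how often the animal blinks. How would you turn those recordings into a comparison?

Make the comparison twice, once using only blinks during pressure and once including blinks just after release. Those rules can give opposite answers. In male Wistar rats a week after removal of both lacrimal glands, pressure blinks fall below sham, while frequent release blinks push the overall count above it. This isn't established for guinea pigs or mild drying, but check for it, because you could otherwise report a reduced response as an increased one.

First, fix how long you press and how long you watch afterward. You could try pilot footage of the filament tip and eyelids to choose these intervals.

Next, mark each press separately for the two kinds of blink. For every visit, tabulate the percentages with a pressure blink, a release blink and either, with no press counted twice in the last figure. Set the release figure beside blinking in untouched intervals of equal length.

If formulation and saline compare the same way under both rules, state yours and proceed. Otherwise, put both results in the report, and don't conclude from the inclusive score alone that the drop sensitizes the cornea.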